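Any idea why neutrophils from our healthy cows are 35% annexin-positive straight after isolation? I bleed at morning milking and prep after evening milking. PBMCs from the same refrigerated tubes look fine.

The long refrigerated wait is the likeliest cause, and could explain all 35%. Even healthy cattle neutrophils enter apoptosis within hours in chilled blood, whether in ACD or EDTA. PBMCs live much longer, so healthy PBMCs don't clear the tubes. Start isolation within three hours of the first bleed, including travel, perhaps by bleeding at evening milking. That limit is approximate for lactating cows, so sooner is safer.

Next I'd suspect red cell lysis, which your PBMCs probably skip. Limit water lysis to about 30 seconds and wash well, since annexin-positive red cell fragments can stick to neutrophils. Also check unstained cells, because autofluorescent eosinophils can look positive.

To confirm, prep stored morning blood alongside fresh evening blood from the same cows, adding a viability dye. Fresh cells should be under roughly 5 to 10% positive. If both are high, try ammonium chloride lysis and gentler spins, around 300 g for washes.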